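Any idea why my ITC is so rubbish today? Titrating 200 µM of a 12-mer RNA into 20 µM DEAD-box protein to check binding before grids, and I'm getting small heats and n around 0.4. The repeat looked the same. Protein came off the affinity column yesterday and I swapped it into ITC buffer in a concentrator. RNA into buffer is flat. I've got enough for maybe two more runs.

My best bet is that much of your protein is already occupied by RNA from the expression host. DEAD-box proteins often carry it through an affinity column, and a concentrator won't remove it. Before using another run, take a UV spectrum. Clean protein has an A260/A280 near 0.6, while anything above about 0.7 suggests nucleic acid or nucleotide, which also inflates your protein concentration.

If it's high, run a heparin column with a salt gradient, then gel filtration. For the next prep, add a 1 M NaCl wash on the affinity resin.

If it's clean, suspect aggregation in the concentrator or a concentration error. Spin hard, remeasure, and check by DLS or analytical gel filtration. Recheck the RNA using its own extinction coefficient, since underestimating it also lowers n.

Small heats could also reflect missing nucleotide, as many DEAD-box proteins bind RNA tightly only with ATP. Try 1 mM AMPPNP and 2 mM MgCl2, matched in cell and syringe, after dialysing both partners against the same buffer.

Spend one run on cleaned protein with nucleotide. If n recovers but the heats stay small, shift the temperature by 10 °C for the last. If cleanup leaves too little, a gel shift or fluorescence anisotropy will confirm binding well enough for grids.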